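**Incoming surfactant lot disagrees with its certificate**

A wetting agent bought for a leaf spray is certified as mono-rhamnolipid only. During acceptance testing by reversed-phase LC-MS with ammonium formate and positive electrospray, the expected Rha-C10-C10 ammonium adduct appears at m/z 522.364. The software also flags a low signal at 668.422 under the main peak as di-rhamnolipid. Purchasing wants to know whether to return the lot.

**Likely cause:** The instrument may be creating the signal. Mono-rhamnolipids appear able to pick up an extra rhamnose during ionization, so a correct mass proves neither contamination nor that the main ion is a fragment. Support for this is limited, and its frequency across instruments is unknown, so test it on yours.

**Checks:**

1. Display both ion traces on one time axis. This is the most informative check. Real di-rhamnolipid normally forms an earlier peak, whereas a source product mirrors the main one.
2. Inject mono- and di-rhamnolipid standards to identify the main peak, since real di-rhamnolipids can also lose sugar. If the standards overlap, improve the gradient before judging.
3. Run pure mono-rhamnolipid at the sample's concentration and look for 668.422 beneath it.
4. Dilute the sample. A falling heavy-to-light ratio supports source formation without proving it. Lowering the cone voltage is ambiguous, because it may preserve either kind of ion.

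**Decision:** If the main peak matches the mono standard, that standard reproduces the signal, and no separate di-rhamnolipid peak appears, record a probable source artifact. Do not reject the lot on this signal.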